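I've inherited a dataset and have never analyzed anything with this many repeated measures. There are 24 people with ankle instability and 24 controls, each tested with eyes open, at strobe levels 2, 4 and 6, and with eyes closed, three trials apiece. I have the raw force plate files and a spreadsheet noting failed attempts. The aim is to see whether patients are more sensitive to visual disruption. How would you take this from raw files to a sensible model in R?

I would calculate one sway value per trial and fit a mixed model, with the group by condition interaction as your test.

- Write one function to process a file, then apply it to all of them with purrr. Check units, derive center of pressure, and filter at 10 Hz with a zero-phase Butterworth (signal::filtfilt), demeaning first and trimming the ends. Plot the traces.
- Use mean velocity over equal durations as the primary outcome. Build a long table of up to 720 rows with id, group, condition, trial and velocity.
- Join the failure spreadsheet and exclude failed attempts, retaining those participants' other trials.
- Make condition an unordered factor, since higher strobe levels usually block more vision but also flicker more slowly, so they aren't an ordered dose. With lmerTest, fit `lmer(log(velocity) ~ group * condition + trial + (1 | id) + (1 | id:condition), data = d)`. The random terms account for repeated trials and conditions within people.
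- Use emmeans to compare groups on each condition's change from eyes open, with Holm correction. Exponentiated, a contrast of 1.15 means the patients' ratio to baseline is 15% larger. Plot each level before pooling any: sway may plateau, and the group gap could even be largest at a faster, lower level, though that is uncertain. Check testing order too, since practice can mimic this.

Check the residuals. If their spread differs markedly between conditions, use glmmTMB with `dispformula = ~ condition`.

Tabulate failures before interpreting anything, because losing patients' worst trials can hide the effect. If failures are common, analyze them with a binomial mixed model as well.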